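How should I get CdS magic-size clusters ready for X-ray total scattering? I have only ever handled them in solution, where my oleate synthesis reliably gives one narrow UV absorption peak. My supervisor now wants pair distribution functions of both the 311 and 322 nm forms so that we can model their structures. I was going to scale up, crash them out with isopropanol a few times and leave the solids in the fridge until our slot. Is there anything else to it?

I would make a fresh batch, using phenylacetic acid in place of oleic acid in the cadmium precursor. Crashing out and washing oleate clusters can convert some into regular quantum dots, and your model would then come out too big and too ordered. Phenylacetate tends to get them through intact, though nobody has established why.

Also rethink the fridge. Dry 322 nm material can become the 311 nm isomer at 15 °C, and 50 °C can reverse that, so cold storage won't preserve both.

For the synthesis, borrow the oleate settings and tune them to the new precursor's solubility and reactivity. Use cadmium and elemental sulfur at 4:1, with 30 mmol/kg sulfur in octadecene, for 20 minutes at 180 °C under nitrogen. Take the heat off before dots appear, then incubate until the peak stops rising. With oleate, roughly 20 hours at 4 °C yields 311 nm, while 60 °C yields 322 nm.

Practice washing on a small portion. The usual oleate mixture is 3:1 isopropanol to toluene by volume, but try something aprotic too, since alcohol can push you toward 311 nm. Take spectra at the start, after every wash and once dry. You want an unmoved peak around 10 nm wide and no new red tail. Quit washing once the free ligand is gone.

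Dry fast under vacuum and measure soon. Find out how quickly your own samples switch, and use that to set temperatures for drying, storage and data collection.

Afterward, run the UV spectrum again. In the pair distribution function, expect 2.46 and 4.15 Å peaks for both isomers and differences at 5–17 Å, notably an 8 Å feature that is single for 311 nm and split for 322 nm. Sharp structure persisting past 10–20 Å suggests dots.

Experience varies between labs and the evidence is only qualitative, so let your own spectra decide. Concentrated oleate preparations with aprotic washes may pass the same tests. Bear in mind that identical peak positions don't prove identical cores.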